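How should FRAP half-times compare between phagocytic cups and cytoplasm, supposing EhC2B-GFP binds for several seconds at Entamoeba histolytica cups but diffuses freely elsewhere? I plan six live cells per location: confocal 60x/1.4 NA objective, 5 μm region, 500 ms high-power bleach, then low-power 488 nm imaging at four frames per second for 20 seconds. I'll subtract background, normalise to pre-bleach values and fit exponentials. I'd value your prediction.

I'd expect much slower recovery at cups. Bleached molecules must leave before fresh ones can bind, so a residence time of 3 to 6 seconds gives a half-time of roughly 2 to 4 seconds. Free protein, diffusing at perhaps 10 to 20 μm²/s, should refill a 5 μm region with a half-time near 0.1 seconds. Much of that happens during your bleach, so expect a shallow cytoplasmic dip that recovers within a frame or two.

Could the imaging itself dim the cell and pass for local bleaching? It would have to rival the bleach pulse, which is unlikely over 80 low-power frames. Fading is also gradual and affects both locations, whereas your bleach gives an abrupt local drop followed by a rise. Modest fading could lower the plateau and shorten the fitted cup half-time a little, but it couldn't close a gap of tenfold or more.

So the prediction holds: cups should recover with half-times of a few seconds, and cytoplasm so quickly that you should report its half-time as below about half a second.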